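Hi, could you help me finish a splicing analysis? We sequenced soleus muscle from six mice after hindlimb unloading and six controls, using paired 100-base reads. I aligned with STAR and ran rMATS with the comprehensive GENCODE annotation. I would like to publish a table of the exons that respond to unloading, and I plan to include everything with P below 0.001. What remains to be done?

Your table needs evidence that both paths of each event exist in soleus. rMATS builds event templates from the annotation, and yours includes isoforms from many other tissues. These can lengthen the significant list considerably, adding both real events and absent structures, probably because shared junctions lend them reads. Even P < 0.001 lets some through, since it tests only whether counts change.

1. Keep your BAM files and rerun with an annotation limited to isoforms supported in either group. Prune gently, or you will lose real events.
2. Match the runs by coordinates, allowing inclusion and skipping labels to swap. Flag calls found only with full GENCODE, but do not delete them outright.
3. Most importantly, confirm each whole path against muscle long reads or independent tissue evidence. Failing that, pool all twelve mice and require split reads at every defining junction, counting the two inclusion junctions separately.
4. Report unsupported calls divided by significant calls for each annotation, at several minimum read counts.

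These checks have not been validated as a filter, so confirm your headline exons by RT-PCR.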